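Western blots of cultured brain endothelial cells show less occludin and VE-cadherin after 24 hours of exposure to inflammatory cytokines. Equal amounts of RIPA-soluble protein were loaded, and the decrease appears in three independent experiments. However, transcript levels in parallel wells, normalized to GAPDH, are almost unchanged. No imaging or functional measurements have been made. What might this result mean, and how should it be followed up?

The likeliest explanation is increased protein turnover, since cytokines promote junctional protein internalization, degradation and cleavage. However, you have only measured the RIPA-soluble pool, and barrier loss remains untested. I would follow up in this order:

1. Check the monolayer. Stain for both proteins, count nuclei and assess viability, since dying cells also lose junctional proteins. If death is substantial, lower the cytokine dose.
2. Check extraction. Blot the RIPA pellet and supernatant alongside parallel wells lysed directly in 2% SDS, normalizing to a total protein stain. An unchanged total with more in the pellet indicates redistribution.
3. Check the transcripts. Cytokines can alter GAPDH, so inspect its raw Ct values and validate two other references, such as TBP and RPLP0. Sample at 2, 6 and 24 hours to catch an early dip.
4. If total protein really falls, test the route. Try GM6001 (10 to 25 µM) for metalloproteinases, bafilomycin A1 (100 nM) for lysosomes and MG132 (5 µM) for proteasomes, with inhibitor-only controls. Limit the last two to 4 to 6 hours during the decline because they are toxic. VE-cadherin fragments in the medium support shedding, while no rescue would make reduced translation worth testing.

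Measure TEER or tracer permeability in the same experiment to establish whether the change accompanies a weaker barrier.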